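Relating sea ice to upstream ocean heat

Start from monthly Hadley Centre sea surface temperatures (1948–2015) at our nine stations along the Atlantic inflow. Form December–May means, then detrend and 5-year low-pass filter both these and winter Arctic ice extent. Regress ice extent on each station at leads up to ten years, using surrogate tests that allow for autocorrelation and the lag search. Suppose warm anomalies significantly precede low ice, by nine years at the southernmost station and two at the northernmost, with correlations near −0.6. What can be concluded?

Warm anomalies along the Atlantic inflow are a leading indicator of reduced winter Arctic ice, with up to about nine years' notice. The pattern supports ocean heat travelling poleward and limiting ice growth.

The lead shortens northwards as a travelling signal requires, implying about seven years between the end stations. A correlation of −0.6 accounts for roughly 36% of the detrended, filtered ice variance. Detrending removes the shared long-term trend, and the surrogates cover both the smoothing and the search across lags.

Using December–May instead of a shorter winter would matter only if spring anomalies behaved very differently over several years. In these waters, the deep winter mixed layer holds its temperature anomalies well into spring. A December–March mean also shares four of the six months, and the filter suppresses much of the remaining difference. Since every station has the same window, and shortening it moves its centre by only a month, that choice cannot plausibly explain a seven-year progression.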